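A membrane biologist might assume that proteins equally resistant to cold detergent are equally well anchored. Yet in the cold, even a loose association holds. A weakened one can show itself near 20°C, where it gives way while the normal one persists.

Pharmacologists meet something similar in US28, a receptor that signals unprompted. Remove nine tenths of it and about half the signal remains, probably because a little receptor nearly saturates the machinery downstream. Both tests can make a large deficit look much smaller than it is.

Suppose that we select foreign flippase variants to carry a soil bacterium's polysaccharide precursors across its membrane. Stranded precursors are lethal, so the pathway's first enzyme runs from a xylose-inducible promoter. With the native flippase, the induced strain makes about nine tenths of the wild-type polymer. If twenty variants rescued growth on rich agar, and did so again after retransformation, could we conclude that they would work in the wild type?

Growth here may be the cold extraction, a test that weak and strong both pass. Polymer may behave like the receptor's signal, staying high although the supply behind it has dropped. These explanations are untested, but such variants often do fail when the first enzyme is under native control. The missing tenth of output was measured with an efficient flippase, and doesn't tell us how much more a poor one must handle.

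We could claim rescue under selection conditions only. To go further, place every variant at the native flippase locus in a strain with native initiation, sustained during construction by an inducible native flippase elsewhere. Compare colony counts and sizes with and without inducer, including native and unmutated foreign flippases as controls. For those that pass, delete the inducible copy and confirm polymer production. Report the two backgrounds separately.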